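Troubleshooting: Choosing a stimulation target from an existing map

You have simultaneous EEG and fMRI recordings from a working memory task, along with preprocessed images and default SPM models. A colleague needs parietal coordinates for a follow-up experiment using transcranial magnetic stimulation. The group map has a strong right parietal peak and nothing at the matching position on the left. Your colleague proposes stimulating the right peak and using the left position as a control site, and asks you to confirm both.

**Possible problem.** The proposed control site may be active cortex that was never tested. EEG hardware, most likely the cables, can reduce nearby image intensity. SPM normally retains a voxel only if it stays above 80% of the global mean throughout the scan, and the group model requires it in every participant. A single darkened dataset can therefore blank the site. Neither a looser p-value nor regional averages from the current contrasts will recover it.

**Check before sending coordinates.** View the group mask and all first-level masks on the anatomy, and work out what proportion of each candidate region they contain. Then search each participant's mean functional image for dim areas corresponding to the gaps and the cable path. If coverage and intensity are sound, skip the repair.

**Repair where signal remains.**

1. Obtain each participant's mean, M, from the normalised, smoothed images.
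2. Average those means into a grand mean, G.
3. Form the voxelwise map C = G / M, protecting against values of M near zero.
4. Multiply each of the participant's smoothed volumes by C.
5. Estimate both model levels again and confirm that the masks now contain both sites.

This cannot remove a drop that everyone shares. For remaining gaps, refit with a lower intensity threshold and an explicit brain mask. Evidence for rescaling is limited, and either approach might work better on your data.

**Verify the result.** Regress the parietal estimates on 1 − M / G for that region. A slope warns that attenuation still shapes the result, although a flat line in a small sample does not clear it. Rescaling leaves temporal signal-to-noise ratio unchanged, so compare that between sides before directly testing homologous regions with equal coverage.

**Choose the sites.** Work from the refitted results. If the left region has no usable signal, tell your colleague that it cannot be assessed and that the control site needs another justification.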